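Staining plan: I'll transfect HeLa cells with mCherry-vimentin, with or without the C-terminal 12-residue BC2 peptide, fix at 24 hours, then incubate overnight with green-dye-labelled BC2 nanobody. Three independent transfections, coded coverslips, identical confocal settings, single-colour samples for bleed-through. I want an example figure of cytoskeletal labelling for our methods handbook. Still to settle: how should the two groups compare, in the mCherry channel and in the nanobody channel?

Both groups should show similar vimentin networks in the mCherry channel. Only the BC2-tagged group should show green filaments, closely overlapping the red. Cells expressing the construct without BC2, and untransfected neighbours, should show only faint background.

The nanobody binds the peptide, so green filaments require the tag. Could the tag itself disturb vimentin? That is unlikely, since twelve residues at the end of the flexible tail add little beside the roughly 27 kDa mCherry that both constructs carry, and the fusion co-assembles with endogenous vimentin. Any clumping in very bright cells should occur in both groups.

For the figure, show moderately expressing cells as red, green and merged panels with identical display settings.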